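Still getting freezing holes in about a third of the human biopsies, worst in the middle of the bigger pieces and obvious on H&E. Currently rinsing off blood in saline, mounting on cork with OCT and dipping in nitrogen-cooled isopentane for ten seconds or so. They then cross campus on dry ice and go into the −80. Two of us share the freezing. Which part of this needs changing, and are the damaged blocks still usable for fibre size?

Drop the saline rinse first, because extra water encourages ice crystals. Damage concentrated in the centres of bigger pieces also points to slow freezing, so I'd make these changes together:

1. Blot off blood on barely damp gauze, and use only a dab of OCT at the base, since a coating insulates the tissue.
2. Trim pieces to no more than 5 mm across.
3. Cool the isopentane to about −155°C, when white solid forms on the beaker, and recool between samples. Immerse for 20 to 30 seconds with gentle movement.
4. Use prechilled forceps and tubes, and bury them in dry ice immediately. The campus trip is fine provided nothing warms.

Check the failures against operator and piece size, since you two may judge the isopentane differently. If holes persist, freeze two matched pieces, section one immediately and send the other through transport and storage. Holes in only the second implicate warming.

For fibre size, use well-preserved regions if they provide roughly 150 or more fibres, applying the same exclusion rule blind to group. Don't measure badly holed fibres, because ice distorts their area. Briefly thawing and refreezing a block can improve its appearance, but may alter fibre size, so keep that for fibre typing or general morphology.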